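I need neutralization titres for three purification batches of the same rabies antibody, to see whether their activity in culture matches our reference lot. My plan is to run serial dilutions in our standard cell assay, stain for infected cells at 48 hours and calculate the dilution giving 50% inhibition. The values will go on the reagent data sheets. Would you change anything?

Use the 48-hour readout as you propose. Months of observation matter when the claim is that an antibody saves infected animals, since a single dose sometimes only defers death in lyssavirus-infected mice. Labs report mixed outcomes there, so each animal regimen needs its own check. Your data sheets will describe activity in culture, which the two-day assay measures directly. Run the reference lot alongside the batches, include replicate wells with virus-only and cell-only controls, and report each 50% titre relative to the reference.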